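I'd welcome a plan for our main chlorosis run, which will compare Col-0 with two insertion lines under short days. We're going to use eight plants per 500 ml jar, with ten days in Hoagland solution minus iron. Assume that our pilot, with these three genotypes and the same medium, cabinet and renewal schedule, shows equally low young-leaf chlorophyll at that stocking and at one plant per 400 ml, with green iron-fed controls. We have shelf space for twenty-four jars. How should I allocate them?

Most people would divide the jars evenly and keep eight plants in each, and that is the right choice here. Stocking becomes a problem when plants sharing too little solution stay green despite iron starvation, which is why an untested setup should allow 100–400 ml per plant. Yours allows about 60 ml, but your pilot has already answered the question: these genotypes yellow just as strongly that way as they do with 400 ml each.

Assign four jars to each of the six combinations of genotype and iron supply, and randomise their shelf positions. Raise the plants as in the pilot, then withhold iron from the twelve starvation jars for ten days. Leave the rest of the medium as it is, including its full manganese and zinc, and refresh every jar on your existing schedule.

At harvest, measure chlorophyll per unit area in the youngest leaves and compare each genotype with its iron-fed control, counting each jar as one replicate. Go ahead and sow for eight plants per jar.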